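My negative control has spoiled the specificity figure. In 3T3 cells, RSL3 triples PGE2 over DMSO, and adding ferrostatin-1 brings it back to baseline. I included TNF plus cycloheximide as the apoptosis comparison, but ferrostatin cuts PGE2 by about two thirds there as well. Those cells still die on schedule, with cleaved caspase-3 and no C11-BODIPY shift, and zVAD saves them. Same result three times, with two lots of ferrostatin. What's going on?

Most likely ferrostatin is reducing prostaglandin synthesis independently of ferroptosis, as it can even in healthy fibroblasts. Your apoptosis control looks sound. Cyclooxygenases need a trace of hydroperoxide to activate, so an antioxidant could suppress them without any change in C11-BODIPY. Direct enzyme inhibition comes next, and assay interference is less likely.

A general two-thirds cut would explain your whole RSL3 rescue, so first repeat with a ferrostatin-only group. If RSL3 plus ferrostatin is still triple that baseline, ferroptosis dependence is unresolved. A ratio near one supports rescue beyond basal suppression.

Then separate the causes in this order:

1. Spike ferrostatin into finished TNF/cycloheximide supernatant. If the reading drops, it is interference, so extract the samples or use LC-MS/MS.
2. Pretreat healthy cells with ferrostatin for 30 minutes, then add 10 µM arachidonic acid for 15 minutes, with 10 µM indomethacin as the inhibition control. Suppression places the effect at COX or PGE synthase, while none points toward arachidonate release.
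3. Titrate ferrostatin from 10 nM to 2 µM alone and under both death stimuli, alongside liproxstatin-1 at 20 to 200 nM. Suppression by both favors peroxide tone. If only ferrostatin does it, suspect an off-target effect and switch compounds.

You may find a dose that rescues RSL3-treated cells while sparing basal and apoptotic PGE2. Otherwise, base the specificity figure on viability and C11-BODIPY, adding oxidized phosphatidylethanolamines if you can get mass spectrometry. Keep the apoptosis result in the paper, because it shows that ferrostatin-sensitive PGE2 release is not unique to ferroptosis.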